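Something that matters only under load looks useless when tested at rest. I've been reading about a peptide that unhooks sodium channels from their anchor. It seems inert in resting sensory neurons but lowers conductance in sensitized ones, probably because these send extra channels to the surface, where anchoring keeps them.

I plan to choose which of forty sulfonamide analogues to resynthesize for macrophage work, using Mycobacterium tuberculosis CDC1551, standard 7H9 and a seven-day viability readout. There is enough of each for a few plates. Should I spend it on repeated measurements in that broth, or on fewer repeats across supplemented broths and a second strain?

Plain broth resembles the resting neuron: it omits a demand met in real use, and repetition can't restore that. Here the sensitizer is vitamin B12, apparently supplied by host cells. Unlike the neuronal stimulus, it calls for a strain comparison too. It represses the methionine synthase MetE, and because CDC1551's other synthase, MetH, is defective, folate becomes trapped and sulfonamides gain potency. Without B12 I could discard active analogues, while with only this strain I could overrate them.

I'll take the second route, measuring inhibitory concentrations unsupplemented, with B12 starting at 1 µM, and with B12 plus 1 mM methionine to test for mere starvation. Drug-free wells must grow in all three. The second strain will be MetH-intact, and only analogues that also inhibit it will count as general leads.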